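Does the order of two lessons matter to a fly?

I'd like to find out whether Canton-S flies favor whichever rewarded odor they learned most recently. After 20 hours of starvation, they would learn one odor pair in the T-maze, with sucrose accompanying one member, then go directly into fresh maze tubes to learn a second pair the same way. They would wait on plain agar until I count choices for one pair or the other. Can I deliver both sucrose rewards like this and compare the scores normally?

Yes, run it as you describe. A second encounter with sucrose is a concern when trained, hungry Canton-S flies get it by itself in an odor-free agar vial. That weakens learned approach, and flies carrying two odor-sucrose memories perform worse on both. Your second reward arrives in the maze, with an odor, directly after the first lesson. That is a working way to train two pairs, and your holding vials contain no sugar.

Here is the full procedure.

1. Starve the flies for your planned 20 hours with water available, and work at 23°C and 60% humidity.
2. Train the first pair in the maze, presenting one odor with plain paper and the other with dried sucrose.
3. Train the second pair immediately, using the same exposure times and the same batch of sucrose paper.
4. Have half the groups learn the pairs in the reverse order. Otherwise, a pair that is simply easier to learn could pass for an effect of order.
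5. For every group, train a partner group with the opposite member of each pair rewarded. This balances innate odor preferences.
6. Keep all groups in sugar-free agar vials for the same interval.
7. Test each group once in the maze, on either its first pair or its second, and count the flies in both arms.
8. Take the number choosing the rewarded odor, subtract the number choosing the other, and divide by the total. The mean of two partner groups is one replicate. Aim for ten replicates per condition.

Then compare scores for the first-learned and second-learned pairs, and report that difference with its confidence interval as your estimate of the order effect.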